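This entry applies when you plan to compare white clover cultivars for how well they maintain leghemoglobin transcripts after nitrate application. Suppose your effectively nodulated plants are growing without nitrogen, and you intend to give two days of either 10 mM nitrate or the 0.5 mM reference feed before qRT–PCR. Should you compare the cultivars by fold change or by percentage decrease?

Both give the same ranking, so the baseline matters more.

1. Keep some plants of every cultivar at 0 mM. Two days on 0.5 mM can repress these transcripts in previously nitrate-free Lotus japonicus. If clover shares this response, a sensitive cultivar could look tolerant.
2. Run the reference feed as its own treatment, because that tests whether clover responds to it.
3. Sample all groups at one age, so that aging cannot mimic repression.
4. Report either measure, gene by gene, against that cultivar's own 0 mM plants.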